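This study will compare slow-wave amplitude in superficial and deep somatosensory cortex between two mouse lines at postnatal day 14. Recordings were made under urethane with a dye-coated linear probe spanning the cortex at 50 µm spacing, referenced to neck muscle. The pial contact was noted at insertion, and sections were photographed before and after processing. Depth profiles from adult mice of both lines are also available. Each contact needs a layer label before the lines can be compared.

Layer labels will come from each pup's dye track. Adult electrical landmarks will be neither copied nor rescaled, because polarity follows the dominant synaptic currents. In rats of this age, layer thickness is nearly mature but middle-layer sinks are weak, so delta reverses in layers IV–V instead of II–III and is most negative in VI. Equivalent labelling errors could make our deep contacts appear superficial. That evidence is limited to one rat area under urethane, so mouse depths will be measured afresh.

1. Histological depths will be divided by √(section area after processing / area before).
2. Contacts will be aligned to the pia, and delta power calculated as mean squared voltage at 0.5–3 Hz.
3. A trough will count as a reversal only if simultaneous waves on either side have opposite signs. Broad or absent reversals will be reported.
4. Ambiguous profiles will be examined using current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is 50 µm.
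5. Median reversal depth, its spread and its histological layer will be reported for each line before amplitudes are compared.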